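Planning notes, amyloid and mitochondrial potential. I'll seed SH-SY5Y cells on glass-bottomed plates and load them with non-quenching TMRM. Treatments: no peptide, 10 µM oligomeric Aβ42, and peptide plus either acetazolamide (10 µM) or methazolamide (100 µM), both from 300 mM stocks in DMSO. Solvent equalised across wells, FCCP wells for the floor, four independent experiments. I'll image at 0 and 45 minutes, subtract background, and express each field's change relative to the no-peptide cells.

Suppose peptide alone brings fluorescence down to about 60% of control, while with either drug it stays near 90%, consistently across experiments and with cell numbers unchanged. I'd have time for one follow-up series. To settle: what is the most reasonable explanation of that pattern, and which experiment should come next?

I first need to ask what separates the drug wells from their comparators, besides protection. Solvent is matched and only about 0.03%, while bleaching and dye drift should largely cancel under identical imaging. A drug's own effect on TMRM wouldn't cancel, though, because I have no drug-only wells. A shift in plasma membrane potential or mitochondrial pH gradient could brighten cells independently of peptide. Going from 60% to 90% takes a 1.5-fold rise, roughly 11 mV by the Nernst relation. That is possible, but would be a substantial response to these drugs in buffered medium, and both would have to land just short of control by coincidence. Protection is simpler.

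Could acetazolamide be acting through unrelated chemistry? At 10 µM, this polar compound is an implausible membrane disruptor, and it neither absorbs nor fluoresces at TMRM wavelengths. It inhibits several carbonic anhydrases at nanomolar concentrations, so its known target is much the likelier route. Methazolamide's agreement supports that, although the two are close relatives and could share a secondary action.

My reading would be that both drugs prevent about three quarters of the peptide-induced signal loss, most likely by limiting mitochondrial depolarisation through carbonic anhydrase inhibition. For the follow-up, I'd compare acetazolamide with a matched analogue whose sulfonamide is N-substituted to cripple zinc binding, each at 10 µM with and without peptide, keeping vehicle and FCCP wells. I expect the analogue to leave peptide-treated cells near 60%, and neither compound alone to change much. Equal rescue by the analogue would point to another mechanism.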